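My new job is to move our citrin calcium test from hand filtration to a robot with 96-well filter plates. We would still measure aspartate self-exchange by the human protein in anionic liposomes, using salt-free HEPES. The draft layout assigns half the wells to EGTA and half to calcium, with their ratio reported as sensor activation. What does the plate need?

I need magnesium across the whole plate. In these liposomes, removing calcium without replacement can abolish citrin uptake, so even sensor-free protein can appear activated. The cause is uncertain, and I cannot assume that different filters avoid it.

I will match free magnesium in both halves, trying about 1.5 mM, and give a sensor deletion wells in each. Any remaining stimulation gets retested at higher magnesium. I will report sensor activation only if it persists and the deletion transports without responding. If magnesium restores uptake and levels the halves, I will claim no regulation.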